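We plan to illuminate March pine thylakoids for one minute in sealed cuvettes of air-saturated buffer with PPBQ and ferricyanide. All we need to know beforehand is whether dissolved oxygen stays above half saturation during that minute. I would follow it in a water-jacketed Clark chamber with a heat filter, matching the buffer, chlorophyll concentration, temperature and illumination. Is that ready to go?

Best answer: Lamp heating is the usual worry with an oxygen electrode, but your jacket and filter take care of it.

More interesting is that your trace will sum two opposing flows. That misleads whenever someone takes the total for one of its parts. Pine thylakoids consume oxygen in the light despite those acceptors, especially in early spring, so people comparing PSII activity have to purge with nitrogen before and just after adding the sample.

You, however, are asking how much oxygen is in the liquid. Uptake may well pull your trace down, but it will do the same in the cuvettes, and the electrode reports the concentration correctly whatever sets it.

Run it as written. Calibrate at the working temperature, fill with air-saturated buffer, add the thylakoids and seal. Illuminate for the minute, and compare the lowest reading with half saturation.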